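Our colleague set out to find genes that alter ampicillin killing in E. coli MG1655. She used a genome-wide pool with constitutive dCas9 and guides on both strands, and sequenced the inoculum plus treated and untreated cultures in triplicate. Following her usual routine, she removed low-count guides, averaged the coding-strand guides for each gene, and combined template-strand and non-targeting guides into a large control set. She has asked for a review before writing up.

Take the template-strand guides out of the control set and score them separately as partial loss-of-function alleles. They are nearly neutral in most genes, but ribosomal genes respond to even mild repression. Strong guides against those genes drop out before treatment, so her routine loses the genes at the count filter and then puts their remaining signal into the null.

She should rebuild the null from non-targeting guides and calculate log2(treated/untreated) from guide frequencies, setting the count cutoff where replicates stop agreeing. Genes with at least two adequate coding-strand guides can still be scored with those. Essential genes that have lost them should receive labeled template-strand scores. For each gene, she should calculate Z = (gene mean − null mean)/null standard deviation and run a Mann-Whitney test against the null, correcting for multiple testing.

Next, she should plot template-strand guides by functional class. Ribosomal guides will probably shift upward together, since reduced translation tends to protect against killing. A modest cost in log2(untreated/inoculum) would support real knockdown. Absolute colony counts should back any claim of protection, because slow growers can look enriched without surviving better.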